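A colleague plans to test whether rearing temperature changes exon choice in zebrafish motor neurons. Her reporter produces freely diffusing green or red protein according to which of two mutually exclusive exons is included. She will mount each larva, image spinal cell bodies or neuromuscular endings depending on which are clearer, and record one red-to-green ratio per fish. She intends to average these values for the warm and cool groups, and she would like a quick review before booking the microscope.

A soluble splicing reporter does not necessarily give the same ratio everywhere in a neuron. Reporters for mutually exclusive cacophony exons in larval Drosophila motor neurons lean further toward the dominant exon at terminals than at cell bodies. Her zebrafish construct may or may not do this, but her averages assume that it does not. If it does, and the warm group happens to supply more images of endings, she could report a temperature effect with no change in splicing.

She should choose the compartment before collecting data, use it at both temperatures, and name it beside every ratio. If she wants to use both sites, she should first image cell bodies and endings of one identified neuron type in a few fish from each group, with matched, unsaturated settings. Pooling is justified only if the sites agree closely relative to the temperature effect she hopes to detect.

I recommend approving the experiment with one change: measure spinal cell bodies in every fish, and remount any larva in which they are obscured.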